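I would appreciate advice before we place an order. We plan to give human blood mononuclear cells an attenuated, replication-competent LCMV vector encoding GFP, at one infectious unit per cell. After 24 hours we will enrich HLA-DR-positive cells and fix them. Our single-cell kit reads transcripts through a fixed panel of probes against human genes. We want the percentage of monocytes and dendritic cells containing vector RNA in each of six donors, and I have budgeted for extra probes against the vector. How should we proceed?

Arenavirus vector RNA shows up in standard oligo-dT 5′ single-cell libraries even though it lacks a poly(A) tail. With that chemistry, people can waste time on custom primers when what they need is an expanded reference. Your kit, however, sees a transcript only when a probe binds it, and its panel covers human genes. Neither editing the reference nor sequencing deeper can recover RNA that was never probed. You do need the extra probes.

1. Confirm that the kit accepts custom probes, and follow the manufacturer's design rules. Target GFP and the four viral genes, using the sequence of your actual construct. Check that the probes are complementary to the transcripts and do not match human RNA.
2. Set up an exposed culture and a mock for all six donors. Change the medium after 5–6 hours, then harvest, enrich and fix at the time you planned.
3. Add the vector probes alongside the human panel during hybridization. Give the mocks the same mixture so that they reveal nonspecific signal.
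4. Sequence to the depth recommended for your kit.
5. Enter the new probes and their target genes in the analysis software's probe list and reference, and process all samples identically.
6. Examine vector counts in the mocks. Also examine empty droplets and lymphocytes from exposed samples, since mocks cannot reveal stray vector material. Set the positive threshold above the background you find.
7. Within each donor, divide the number of positive monocytes by all monocytes, and do the same for dendritic cells.

Describe these percentages as cells containing vector RNA, because engulfed particles or abortive infection may also give signal. If you later want infection rates, compare them with GFP flow cytometry on a parallel aliquot.

Your budget is right as it stands, so order the vector probes with the kit.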